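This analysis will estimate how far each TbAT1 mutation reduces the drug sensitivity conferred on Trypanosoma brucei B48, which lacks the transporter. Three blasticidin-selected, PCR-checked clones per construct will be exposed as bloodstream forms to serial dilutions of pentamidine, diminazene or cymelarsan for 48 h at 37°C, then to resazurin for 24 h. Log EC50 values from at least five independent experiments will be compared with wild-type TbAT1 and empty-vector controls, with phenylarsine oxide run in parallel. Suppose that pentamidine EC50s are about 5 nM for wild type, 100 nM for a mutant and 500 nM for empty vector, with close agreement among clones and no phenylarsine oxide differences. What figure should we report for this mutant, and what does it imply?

I'll follow the pentamidine from the medium, through TbAT1 or the residual entry routes, to its intracellular targets, and finally to fewer cells reducing resazurin. Could the later steps create the difference without the transporter being involved? Growth rate or general fragility can shift a three-day EC50, but they would need to shift it twentyfold here. Three agreeing clones in one background, with unchanged sensitivity to phenylarsine oxide, which enters by diffusion, make that very unlikely. Besides, drug sensitivity is the quantity being sought, and this assay measures it.

Some drug enters without TbAT1, and the 500 nM empty-vector value captures that contribution. I would avoid interpolating linearly between the EC50s, which would suggest that the mutant retains about 80% of its function, because the concentration needed varies roughly inversely with uptake. Subtracting background on a reciprocal scale gives (1/100 − 1/500)/(1/5 − 1/500), or about 4%. That is only a rough estimate of uptake, since it assumes proportional accumulation and the same lethal internal dose.

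I also cannot tell whether the mutant protein transports poorly or whether less of it reaches the surface, since PCR establishes neither. Both would still be real losses of conferred sensitivity.

I would report a twentyfold increase in pentamidine EC50 over wild type (1.3 log units), with its confidence interval, alongside fivefold residual sensitisation over empty vector, compared with a hundredfold for wild type. The mutant is substantially impaired but retains function. Assigning a transport rate or mechanism would need uptake and surface-expression measurements, and diminazene and cymelarsan each need their own figures.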